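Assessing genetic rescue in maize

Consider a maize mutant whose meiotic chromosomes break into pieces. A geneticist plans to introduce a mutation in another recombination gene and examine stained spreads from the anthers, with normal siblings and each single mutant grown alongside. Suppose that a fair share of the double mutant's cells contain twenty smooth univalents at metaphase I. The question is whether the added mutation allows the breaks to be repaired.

An apparently whole univalent need not survive both divisions. The known example is male meiosis in Arabidopsis mnd1 dmc1, where a large minority of cells seem intact in the first division but almost every cell has fragments in the second. It is not established that maize behaves alike, so the two stages should be compared directly.

From each plant, score cells at metaphase I to anaphase I and cells at anaphase II. Metaphase II is unsuitable because the sister chromatids have yet to part. At each stage, divide the number of cells with fragments by the number examined, and also record links. Treat the controls identically. Unequal numbers of whole chromosomes reflect random segregation of univalents and are not scored as breakage.

A clear rise in the fragmented fraction shows that first-division scoring exaggerates rescue, an error that no increase in first-division sample size can remove. Where nearly all anaphase II cells are fragmented, report a milder meiosis I with continuing repair failure. Conclude that repair is restored when breaks form and the separated chromatids show neither fragments nor links.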